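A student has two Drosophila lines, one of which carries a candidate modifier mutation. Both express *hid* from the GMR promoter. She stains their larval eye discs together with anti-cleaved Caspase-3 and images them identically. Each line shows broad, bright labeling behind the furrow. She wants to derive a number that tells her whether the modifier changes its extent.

Hid activates caspases, antibody binds the dying cells, and their pixels exceed a fixed threshold. Positive area grows with both death and field size, so dividing removes size: index = positive posterior pixels / all posterior pixels.

This reasoning fails when dying cells go unlabeled, as can happen with Caspase-3 in normal discs. Baseline claims call for checking Dcp-1 in one's own controls, since labs' results with it are mixed. Here, however, GMR-*hid* strongly induces readily labeled death in both lines. She should calculate the index from her existing images and compare the lines.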